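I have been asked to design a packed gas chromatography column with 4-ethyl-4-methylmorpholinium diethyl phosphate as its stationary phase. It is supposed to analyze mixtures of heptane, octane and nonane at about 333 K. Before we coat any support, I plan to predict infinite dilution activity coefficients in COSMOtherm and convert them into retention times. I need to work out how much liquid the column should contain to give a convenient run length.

Ordinarily I would choose BP-TZVPD-FINE, but in this liquid it makes γ∞ for these alkanes about ten times too large. Net retention is proportional to the amount of liquid divided by γ∞, so I would load far too much. A sensible-looking elution order wouldn't warn me.

I'll begin with the cheapest option, BP-SVP-AM1. It comes nearest but falls short on γ∞, so I expect peaks somewhat earlier than it predicts. BP-TZVP falls shorter still.

Since labs disagree in their results, I need a check of my own. I'll find measured coefficients for three alkanes in this phase or its nearest relative and run all three levels, each with its own solute and ion files. The cheap one needs AM1 geometries, then BP/SVP COSMO single points. With separate ions, I must halve the output unless it is already per ion pair.

I'll set the loading from whichever level has the smallest root mean square ln(predicted/measured), keeping FINE if they tie. If all would put the run length outside our acceptable range, I'll design from measured retention.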